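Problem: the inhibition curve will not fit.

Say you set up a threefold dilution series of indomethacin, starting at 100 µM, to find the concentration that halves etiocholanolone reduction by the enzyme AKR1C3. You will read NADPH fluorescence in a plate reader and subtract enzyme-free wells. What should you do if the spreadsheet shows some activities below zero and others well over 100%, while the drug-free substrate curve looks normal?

Change the readout to the steroid product, 5β-androstane-3α,17β-diol, measured by gas chromatography–mass spectrometry (GC-MS). In this assay, fluorescence drops faster in some enzyme-free wells than in the reactions, most notably at high indomethacin, so subtraction fails however good the substrate curve looks.

Repeat the series with blanks and solvent-matched uninhibited controls. Quench with cold acetonitrile at 1000 seconds, or earlier if needed to stay within linear product formation. Add methyltestosterone as internal standard, centrifuge, extract into tert-butyl methyl ether, dry and silylate. Quantify against standards and fit percent activity against log dose. With 7 µM etiocholanolone, expect product-free blanks and half inhibition at roughly 5 µM.

"Does anybody actually know why a well with no enzyme would fade faster?"

The cause hasn't been pinned down. Slow turnover and dimming by indomethacin might contribute, although constant, equal dimming could not put a blank ahead. Wells without protein might also drift differently. Product measurement works whichever explanation holds, so move the titration to GC-MS.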